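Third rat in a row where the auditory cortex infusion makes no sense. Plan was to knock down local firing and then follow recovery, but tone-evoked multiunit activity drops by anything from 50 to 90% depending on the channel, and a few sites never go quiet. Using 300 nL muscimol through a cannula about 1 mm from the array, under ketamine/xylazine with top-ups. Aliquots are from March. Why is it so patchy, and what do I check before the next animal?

My best bet is uneven drug coverage. At 1 mm, your array is near the edge of reliable spread for 300 nL, so small differences in distance or depth matter, as does backflow along the cannula. Plot suppression against distance in your three rats. A gradient, with farther sites falling later, would support this. Move to about 0.5 mm, or infuse on both sides, using around 1 mg/mL at 50 to 100 nL/min. Leave the injector in for five minutes and allow 30 minutes before testing.

Sites that never go quiet may also be picking up thalamic axons, which can keep firing under muscimol. Look for small, brief, very early spikes in the middle layers. If that's what remains, cortex may already be silent, so score later activity separately. Axons can also slow markedly, though not in every preparation, so check those early spikes against their own baseline. Keep the spike threshold fixed at its baseline voltage, since an automatic one falls as activity drops.

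Ketamine top-ups add variability over time, though they explain channel differences less well. Use a continuous infusion if possible and log every dose.

Frozen aliquots are the least likely culprit given 90% suppression at some sites, but fresh ones are cheap. Before the next rat, check that the cannula delivers the full volume without bubbles.

Recovery takes many hours and may outlast the preparation. If it's essential, use lidocaine, which wears off within about an hour but also blocks passing axons.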